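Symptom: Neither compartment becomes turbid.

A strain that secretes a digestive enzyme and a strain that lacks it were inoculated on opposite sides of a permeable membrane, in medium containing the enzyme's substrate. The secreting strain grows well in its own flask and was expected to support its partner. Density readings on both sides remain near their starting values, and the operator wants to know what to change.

The likely cause is too many non-producers. They consume released nutrients without paying for the enzyme, leaving producers too little to multiply. Fresh medium or a longer wait may therefore change nothing.

1. Establish whether an essential nutrient is available only through the enzyme. If all nutrients are directly usable, look for another fault.

2. Calculate the starting non-producer fraction over all connected liquid: f = DnVn/(DnVn + DpVp). D is cell density, V is volume, n denotes non-producers and p denotes producers. At equal densities, non-producers in a well holding four times the insert's volume give f = 0.8.

3. Lower that fraction, which is the main remedy. Moving producers to the larger compartment gives 0.2. As rough, model-based guides for Bacillus on protein only, expect to lose a third of the yield at 0.1, most at 0.5 and nearly all above 0.75.

4. Vary inoculum ratio and substrate concentration within one layout, since swapping changes position too. The Bacillus evidence is narrow and findings elsewhere are mixed. Some mixtures equal or exceed pure producers, so check yours.

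5. Run producers opposite cell-free medium in the same volumes. Better growth there points to suppression by the partner beyond any effect of dilution.

6. Repeat the pairings with an accessible nutrient, such as glutamate in place of protein. Both strains should grow.

7. Follow each mixture until its own curve levels off. For static Bacillus at 30°C, initially allow nine days on albumin and three on glutamate. An endpoint chosen from producers alone can miss late growth.

8. Record total yield and non-producer relative fitness, which is final fraction divided by initial fraction. Non-producers can gain share while yield plummets.

Do not record a flat culture as dead without testing viability, because starved Bacillus forms spores.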